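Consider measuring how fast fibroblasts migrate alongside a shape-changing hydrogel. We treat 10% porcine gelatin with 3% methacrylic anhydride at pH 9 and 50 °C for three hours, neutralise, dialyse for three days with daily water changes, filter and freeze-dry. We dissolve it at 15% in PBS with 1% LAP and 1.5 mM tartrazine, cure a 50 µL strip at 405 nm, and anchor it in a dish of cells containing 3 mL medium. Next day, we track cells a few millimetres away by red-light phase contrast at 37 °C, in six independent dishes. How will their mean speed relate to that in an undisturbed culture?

If all six dishes agreed on a misleading speed, the likeliest hidden cause would be the unwashed strip releasing something into the shared medium. Cells could look healthy yet move slowly, and a few millimetres offers no protection overnight. The question is therefore one of dose.

The strip is diluted about sixtyfold. Even complete release of unconsumed LAP gives only about 0.016%, or 0.55 mM, below concentrations routinely used to encapsulate fibroblasts. The accompanying lithium is well below the roughly 10 to 20 mM used to inhibit GSK-3 strongly, and tartrazine reaches only about 25 µM. Illumination could make residual LAP harmful by generating radicals, but neither compound appreciably absorbs red light.

Further back, methacrylate could survive dialysis. The reaction produces at most roughly 0.4 M. Even if a pessimistic 1% remained after three days, the medium would contain only about 0.1 mM of the neutralised salt, too little to shift pH or osmolarity and unlikely to affect motility.

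Finally, uncrosslinked gelatin could escape and alter adhesion. A rough 10% loss would give 0.25 mg/mL. Assuming ordinary serum-containing medium, that is a small addition of a benign protein around cells already attached to their own matrix, so a large effect is unlikely.

Mean speed should be about the same as in an undisturbed culture. The leachates are too dilute to make substantial slowing likely, and cells on a rigid dish millimetres away will not feel the strip changing shape.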